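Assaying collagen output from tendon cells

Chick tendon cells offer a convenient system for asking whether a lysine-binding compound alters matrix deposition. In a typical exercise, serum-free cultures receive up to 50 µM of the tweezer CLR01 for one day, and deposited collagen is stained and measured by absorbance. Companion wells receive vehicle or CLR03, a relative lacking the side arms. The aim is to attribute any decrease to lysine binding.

Each absorbance reflects how many cells remain and how much collagen each deposits. A harmful control therefore mimics inhibition and obscures specificity. CLR03 can be harsher than CLR01: human fibroblasts without serum tolerate 50 µM tweezer, but may lose MTT viability within 24 hours once the control exceeds 16.7 µM. This figure is tentative, so measure MTT and count nuclei across both dose series in your tendon cultures. Make equal-dose comparisons only where both retain 90% of vehicle viability. Beyond the control's range, refer CLR01 to vehicle, track viability, and leave the mechanism open.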